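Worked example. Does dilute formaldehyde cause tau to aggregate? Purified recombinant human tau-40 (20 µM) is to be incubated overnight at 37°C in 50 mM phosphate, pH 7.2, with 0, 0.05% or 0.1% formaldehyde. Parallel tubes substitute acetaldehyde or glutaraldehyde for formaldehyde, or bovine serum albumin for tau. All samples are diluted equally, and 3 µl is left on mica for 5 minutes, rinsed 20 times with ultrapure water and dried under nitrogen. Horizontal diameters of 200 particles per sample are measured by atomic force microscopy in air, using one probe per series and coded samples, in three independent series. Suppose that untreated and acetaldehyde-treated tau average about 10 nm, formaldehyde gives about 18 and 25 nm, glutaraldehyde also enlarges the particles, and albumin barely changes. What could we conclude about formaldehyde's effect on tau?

The first question is whether the larger particles formed in the tube or on the mica. Mica binds tau's basic regions, rinsing removes weakly held material along with the salt, drying can flatten or gather molecules, and the probe broadens everything it traces. However, all samples share these steps, and each series shares a probe. An artefact would therefore have to add 8 to 15 nm specifically to formaldehyde-treated tau, increasing with dose. Modified lysines could alter adsorption or make a monomer stand somewhat taller, but a 2.5-fold widening is much more readily explained by several chains joined together. Residual aldehyde has little further effect during five minutes on mica after a whole night at 37°C.

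The second question is whether something else in the mixture is responsible. Formalin commonly contains methanol, but dilution leaves only roughly 0.04% at most, far too little to precipitate tau. Phosphate has no amine to consume the aldehyde, and its effects are shared by the untreated sample. Formaldehyde itself, at roughly 17 to 33 mM, greatly exceeds tau's roughly 0.9 mM of exposed lysines, so cross-linking is expected. The glutaraldehyde result supports that explanation.

The third question is how far the negative comparisons reach. Acetaldehyde is volatile as well as a poorer cross-linker, so its effective dose may be lower. Folded albumin can react internally without growing. These points limit claims about chemical specificity, but leave the comparison with untreated tau intact.

The reasonable conclusion is that 0.05 to 0.1% formaldehyde causes purified tau to form larger aggregates in a concentration-dependent manner, probably through intermolecular cross-linking, and that tau is more susceptible than albumin under these conditions. The diameters are comparative, probe-broadened values. They do not establish subunit number, amyloid structure or an effect at physiological formaldehyde concentrations.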